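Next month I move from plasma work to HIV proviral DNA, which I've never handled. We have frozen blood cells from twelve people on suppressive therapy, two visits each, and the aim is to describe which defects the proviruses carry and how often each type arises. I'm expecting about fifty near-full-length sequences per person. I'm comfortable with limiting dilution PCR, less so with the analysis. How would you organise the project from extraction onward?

I'd use near-full-length single-genome sequencing, following a published protocol such as FLIPS, and pilot it on two people. The main analytical trap is that infected cells proliferate, so how common a defect is differs from how often it arose.

1. Enrich CD4 cells by negative selection from 10 to 20 million PBMCs. Extract high molecular weight DNA without vortexing, since shearing favours deleted proviruses.
2. Estimate HIV copies by digital PCR, then titrate the nested PCR to under 30% positive wells. Budget roughly 200 wells per person, and include water and uninfected DNA controls.
3. Sequence positives of every size, because short bands are data. Assemble Illumina reads de novo and exclude mixed wells.
4. Build a tree with all participants and lab strains to catch contamination and swaps.
5. Annotate against HXB2 with HIVSeqinR or HIVIntact. Fix a hierarchy beforehand, such as inversion, large deletion, hypermutation, packaging signal or major splice donor defect, frameshift or premature stop, then intact. Record secondary defects too, and inspect every intact call manually.
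6. Confirm hypermutation with the Los Alamos Hypermut tool, using each person's consensus. Keep those stops separate from ordinary point mutations, since one APOBEC episode creates many. APOBEC3 stops are much commoner here than in plasma, and the same tryptophan codons get hit independently even among fifty sequences. Merge those repeats only given evidence of common descent, such as identity across the whole sequence or a shared integration site.
7. Report proportions using all sequences, then again with identical sequences collapsed within each person across visits. The second better approximates independent events, although selection means it isn't a true formation rate. Outside editing hotspots, count a stop shared within one person once, even if the sequences differ elsewhere, since it was probably inherited.
8. Calculate intervals by bootstrapping participants, or use a mixed model. About 25 sequences per visit will only reveal large individual changes.

Expect roughly 90% or more to be defective, mostly through deletions, and some people to yield no intact sequences. Long PCR favours short templates, so it overstates deletions. If yields are poor, check subtype and primer mismatches first.

Save some DNA for the intact proviral DNA assay, which is better for quantifying intact genomes, or for integration site sequencing if you need to prove clonality.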